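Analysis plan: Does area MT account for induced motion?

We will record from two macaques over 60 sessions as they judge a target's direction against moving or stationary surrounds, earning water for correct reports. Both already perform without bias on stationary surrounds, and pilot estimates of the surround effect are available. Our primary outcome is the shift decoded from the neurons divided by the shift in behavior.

Paying for physical direction would teach compensation, shrinking our denominator and inflating MT's apparent contribution, even with ambiguous targets rewarded randomly.

We will therefore update Pr(right) = λ + (1 − 2λ)Φ((direction − P_c − D)/S_c) trial by trial from pilot-based priors. Φ denotes the cumulative normal, λ lapses, S_c noise, D shared decision bias, and P_c each surround's perceptual shift, zero when stationary. The posterior mean of P_c alone will divide rewarded rightward from leftward reports and supply our denominator. Because support remains sparse, we will check for decline across sessions.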